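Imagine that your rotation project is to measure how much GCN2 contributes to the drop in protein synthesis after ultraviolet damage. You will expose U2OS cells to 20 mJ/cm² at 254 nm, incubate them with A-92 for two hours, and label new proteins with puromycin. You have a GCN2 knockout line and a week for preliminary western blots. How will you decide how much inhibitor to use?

A kinase can keep its own phosphate at an inhibitor dose that stops phosphate from accumulating on its substrate. In UVC-treated U2OS cells, about 5 µM A-92 prevents the rise at eIF2α Ser51, yet GCN2's Thr899 band remains largely intact. Watch only that band and you will either give up on the drug or add more. By about 20 µM, A-92 raises phospho-eIF2α in cells that never saw the lamp, which is the last thing you want in a translation experiment.

Not every laboratory gets the same picture, so find out what your cells do. First, prepare vehicle and twofold steps from 1.25 to 20 µM, each with and without irradiation. Use exactly the schedule planned for puromycin labelling. If the persistent band comes from phosphate attached before the drug takes hold, then adding the drug earlier might give a different answer.

Second, include the knockout. The UVC response in U2OS cells depends on GCN2, but PERK, PKR and HRI can phosphorylate the same serine. Should any rise survive in the irradiated knockout, that level becomes your target.

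Third, blot for the phosphorylated and total forms of both proteins, and look for doses where the eIF2α signal falls while Thr899 holds.

Fourth, divide phosphorylated by total eIF2α in every lane, and call that R. Take R for UVC plus drug and subtract R for unirradiated vehicle. Divide the result by the difference between irradiated and unirradiated vehicle. One means the whole response remains, and zero means it has gone.

Finally, inspect the drug-only lanes and reject any dose that lifts R above baseline. If the two phosphorylation signals fade together, choose by either. If they part company, begin your labelling with the lowest remaining dose that brings the fraction near zero, or to the knockout target, even though Thr899 still looks strong.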